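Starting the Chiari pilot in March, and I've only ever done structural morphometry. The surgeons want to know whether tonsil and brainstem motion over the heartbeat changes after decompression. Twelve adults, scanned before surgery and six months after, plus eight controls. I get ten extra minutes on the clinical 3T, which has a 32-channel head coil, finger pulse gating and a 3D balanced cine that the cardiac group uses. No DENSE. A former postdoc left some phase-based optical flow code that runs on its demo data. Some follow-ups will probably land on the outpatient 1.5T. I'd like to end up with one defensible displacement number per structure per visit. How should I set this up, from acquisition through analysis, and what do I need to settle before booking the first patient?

I'd use the 3D balanced cine with the optical flow code, keep every visit on the 3T, and validate both before booking. Expect motion of a few tenths of a millimetre, so a scanner change could mimic a surgical effect.

1. Reserve the 3T follow-ups now. If that's impossible, scan those patients on the 1.5T both times and analyse within-person change.
2. Start with a sagittal slab reaching C3, about 1.2 mm isotropic, with retrospective pulse gating, 20 phases, minimum TR and twofold acceleration. Trim coverage to fit five minutes, and shim over the foramen magnum to move banding away. Keep voxel size identical across scans and no coarser than about 1.8 mm, even on the 1.5T. Larger voxels can inflate the estimate, possibly because brightness changes in mixed tissue and CSF are read as movement.
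3. Add a two-minute midsagittal phase contrast scan, encoded head to foot at about 2 to 3 cm/s. Integrating the background-corrected tissue velocity gives an independent displacement, and is your fallback if tracking fails.
4. Test the code by applying known shifts of 0.05 to 1 mm to one of your own images, with realistic noise. Confirm that it returns millimetres without amplification and reports nearly zero for stationary frames. Then fix the matrix size and smoothing for all scans.
5. Scan five or more controls twice, repositioning between runs. The smallest detectable individual change is about 2.8 times the within-subject standard deviation. If that exceeds the change the surgeons care about, revise the protocol. If you must mix voxel sizes, scan these controls at both and check that they agree before pooling.
6. Draw tonsil, medulla and pons masks, eroded by a voxel or two because changing CSF brightness can masquerade as motion. Average the head-to-foot displacement within each mask, subtract skull base motion, and report the peak-to-peak amplitude.
7. Make tonsil change the primary outcome, and report paired differences with confidence intervals. Ideally, rescan the controls at six months too.

Ask the surgeons whether they shrink the tonsils or use metal implants, since you need a region that remains measurable afterwards. Also confirm that ethics approval covers the volunteer scans.

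At each visit, record heart rate and reproduce the head padding and neck angle, because flexion changes the space at the foramen magnum.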